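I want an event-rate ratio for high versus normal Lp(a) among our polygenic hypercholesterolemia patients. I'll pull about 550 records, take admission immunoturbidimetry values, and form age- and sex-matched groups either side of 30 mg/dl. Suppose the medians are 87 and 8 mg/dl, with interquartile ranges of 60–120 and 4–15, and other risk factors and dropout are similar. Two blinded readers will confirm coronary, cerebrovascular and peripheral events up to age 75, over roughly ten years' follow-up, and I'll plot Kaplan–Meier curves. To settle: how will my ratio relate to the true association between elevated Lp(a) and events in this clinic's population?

The ratio depends on putting patients in the right Lp(a) group, so the single admission measurement deserves a moment's thought. Immunoturbidimetry can be sensitive to apo(a) isoform size, tending to read low with small isoforms and high with large ones, and values also vary somewhat between visits. If many patients landed on the wrong side of 30 mg/dl, the groups would be mixed and the ratio pulled toward 1.

That would require a lot of patients near the cutoff, and these distributions sit well away from it. Three quarters of the high group are at or above 60 mg/dl, and three quarters of the normal group are at or below 15. Those readings would have to be wrong by a factor of two or more to belong in the other group. An error of roughly 20–30% could move only the few borderline patients. Lp(a) is also largely genetically determined and fairly stable through adult life, so one value should rank people well over ten years. Any dilution will be slight.

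The rest of the comparison is even-handed. Age and sex are matched, other risk factors and dropout are similar, and blinded readers apply the same event definitions and age limit to both groups. I'll divide first events by person-years at risk in each group, censoring at last contact or age 75, and report the ratio with its 95% confidence interval beside the Kaplan–Meier curves. Precision will depend on the number of events. With 80 to 100, for example, the interval would extend roughly 1.5-fold either way.

My ratio should be a sound estimate of the true association in this clinic's population, comparing patients typically near 87 mg/dl with those near 8, and should differ from it mainly by ordinary sampling error.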